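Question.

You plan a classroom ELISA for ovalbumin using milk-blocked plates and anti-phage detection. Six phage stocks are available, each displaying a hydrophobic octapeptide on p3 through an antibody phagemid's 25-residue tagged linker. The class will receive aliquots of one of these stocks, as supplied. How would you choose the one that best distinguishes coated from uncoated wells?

Model answer. Each small binder carries a large addition, and such additions can alter molecular contacts. For example, mouse brain clocks respond less to the protein CRY1 when its partner is fused to luciferase, possibly because the fusion changes their interaction.

Here, peptide and linker together might bind blocked wells, making a selective peptide appear nonspecific. That misleads only someone who draws conclusions about the peptide apart from its fusion. The class will use these very particles, so a stock with high background is a poor choice whatever the reason. Shortening the linker would test a reagent that nobody will receive.

I would therefore run an ordinary dilution series of each stock, at matched virion concentrations, on ovalbumin and milk-only wells, with peptide-free phage as a control. I would choose the stock and dilution giving strong target signal and the clearest separation from background.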